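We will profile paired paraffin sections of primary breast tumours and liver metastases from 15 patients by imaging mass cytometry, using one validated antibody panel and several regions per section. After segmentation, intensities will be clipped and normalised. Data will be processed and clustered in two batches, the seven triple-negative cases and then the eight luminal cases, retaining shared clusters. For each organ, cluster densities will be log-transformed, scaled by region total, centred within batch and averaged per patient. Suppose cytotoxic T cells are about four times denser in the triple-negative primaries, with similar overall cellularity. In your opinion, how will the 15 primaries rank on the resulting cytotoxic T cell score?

A cytotoxic T cell in one of these tumours experiences a period of ischaemia after excision and is then fixed in place. Delays and storage may weaken its epitopes, but it cannot leave during staining or ablation, and a validated panel should still recognise its CD3 and CD8.

Its next hazard is being assigned differently in the two clustering runs. Differences in staining, normalisation or cluster boundaries could shift counts, but erasing a fourfold difference would require losing about three quarters of these cells in one batch. That is unlikely for such a distinctive population. The excess should reach the density table, and the logarithm turns it into an offset of about two log2 units. With similar cellularity, scaling by region total should preserve the contrast.

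Centring is the decisive step. Each batch contains exactly one subtype, so subtracting its mean also subtracts the subtype's mean. Triple-negative tumours with 200, 400 and 800 cells per square millimetre and luminal tumours with 50, 100 and 200 would both become −1, 0 and +1 on a centred log2 scale. Averaging per patient cannot restore the offset.

The 15 primaries will therefore be interleaved, with both subtypes scattered around zero and each tumour ranked by how it compares with its own subtype. A relatively infiltrated luminal tumour can outrank a triple-negative tumour containing more T cells. To compare subtypes, the analysis should use uncentred densities or centre all 15 together, with a common T cell definition and, ideally, mixed batches or shared reference tissue.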